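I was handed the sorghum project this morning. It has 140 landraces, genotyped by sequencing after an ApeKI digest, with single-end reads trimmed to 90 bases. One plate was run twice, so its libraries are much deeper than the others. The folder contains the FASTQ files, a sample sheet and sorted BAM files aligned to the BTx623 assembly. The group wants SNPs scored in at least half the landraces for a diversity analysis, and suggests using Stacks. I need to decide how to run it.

GBS reads begin at restriction sites, so the same short stretches are sampled in plant after plant, and software must decide which ones correspond. Without a genome, ustacks builds loci within each plant and cstacks matches them by sequence. That merge can quietly drop shared tags, particularly deep ones, so the repeated plate would concern me. I would then pool sample-labelled consensuses, recluster them with `ustacks -m 1`, filter by presence and collapse tags at 98% identity before mapping.

However, these reads are already aligned to a sorghum assembly. Their coordinates establish which loci correspond, and cstacks never runs. There is no catalogue merge in which to lose tags, and I have no reason to construct a tag reference.

I will use the ordinary reference-based route. After checking mapping rates with `samtools flagstat`, I will run gstacks on the BAM files, followed by populations with `-R 0.5`. Then I will inspect depth, missingness and heterozygosity by plate, as usual, and send the group the VCF.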